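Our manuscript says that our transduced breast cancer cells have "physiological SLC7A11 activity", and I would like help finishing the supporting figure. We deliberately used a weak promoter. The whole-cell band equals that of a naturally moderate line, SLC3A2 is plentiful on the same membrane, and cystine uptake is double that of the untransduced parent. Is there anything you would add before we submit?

Your uptake comparison is with the parent, while your only link to the natural line is a band. Doubling shows that some added protein works, but your cells may well transport less than the reference. Ectopic SLC7A11 tends to underperform its band even at modest levels. Plentiful SLC3A2 does not settle this, because other transporters also claim that partner.

Repeat the tracer assay with the natural line beside the parent, your current cells and some stronger expressers. Use unstressed cultures, a linear time point and a knockout or erastin control. Subtract background, normalise per cell and divide by the parental value. Reserve "physiological" for whichever derivative matches the reference, and confirm that their peroxide responses agree. Expect that derivative to look overexpressed on the blot.

For the figure, plot uptake per unit of total protein against normalised band intensity to show your own shortfall. Experience here covers only a few tagged lines, and partner competition remains unproven. To claim that mechanism, measure surface SLC7A11 and test whether extra SLC3A2 closes the gap.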